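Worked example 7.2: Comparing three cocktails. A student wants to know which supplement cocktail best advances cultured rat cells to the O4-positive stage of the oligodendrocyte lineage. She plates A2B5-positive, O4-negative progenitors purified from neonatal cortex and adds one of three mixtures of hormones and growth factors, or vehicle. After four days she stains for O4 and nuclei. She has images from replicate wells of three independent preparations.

The percentage of O4-positive cells answers her question. This marker becomes misleading when Sox10 is forced into adipose stromal cells, where the factor alone brings on O4 and proliferation without full conversion. Such experiments need myelin-associated glycoprotein, a morphological criterion and a wait of at least three to four weeks.

Her cells, however, are cortical progenitors responding to soluble supplements. They already belong to the lineage, and acquiring O4 is a normal step in their development. Four days is a reasonable interval for that step.

She should set the staining threshold using a control without primary antibody and apply it unchanged to every image. For each well, she calculates 100 × O4-positive cells / intact nuclei. She then averages the wells within each preparation and compares each cocktail with its matching vehicle, treating the three preparations as the independent replicates. Total cell counts belong beside the percentages, because supplements can affect survival and division. The cocktail with the largest consistent increase over vehicle is the one to choose.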